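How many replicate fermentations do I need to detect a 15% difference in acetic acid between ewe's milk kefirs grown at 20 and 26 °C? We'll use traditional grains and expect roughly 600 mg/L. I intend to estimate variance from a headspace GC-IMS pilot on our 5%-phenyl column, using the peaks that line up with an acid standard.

**Best answer:** Your power calculation would inherit an identity established only by alignment with a reference. Replication reduces scatter, but if something else produces the signal, it just makes you surer about the wrong substance.

Traditional grains generate ethyl acetate and diacetyl, which between them can line up with three acetic acid peaks. The acid may not register even at 700 mg/L. Your pilot could thus measure aroma variability, and a temperature effect on ester production could be published as one on acid.

Settle the assignment before choosing a number. Some labs resolve these compounds on this column type, so see whether you do by running each standard alone. Include in the pilot a similar milk ferment with little yeast and at least as much independently assayed acid. If it doesn't give the peaks, use the independent assay for both variance and outcome. If diacetyl sits on an acid peak, try a polar column or a drift tube at roughly 120 °C and recheck. Then calculate replicates from the batch variance of whichever method passes.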